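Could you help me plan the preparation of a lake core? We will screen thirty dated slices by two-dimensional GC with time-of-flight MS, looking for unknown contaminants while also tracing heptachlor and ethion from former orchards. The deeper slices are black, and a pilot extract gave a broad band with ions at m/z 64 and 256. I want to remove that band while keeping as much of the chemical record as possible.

That band is elemental sulfur, and I would remove it with coarse copper granules. EPA Method 3660B cautions that copper can degrade both your targets, along with malathion and diazinon, but it is describing fine powder. With properly washed granules, a sensible starting expectation for all four is 85–90% recovery from solvent, even after a night of cold contact. Your different instrument does not change what happens in the vial.

Tetrabutylammonium sulfite may sound safer for unknowns, but it is more laborious and tends to treat the worst-recovered compounds less kindly.

1. Buy high-purity granules of 10–40 mesh, about 0.4–2 mm. Do not accept powder as a substitute.
2. Activate them in concentrated hydrochloric acid. Wash three times with ultrapure water, three times with methanol and finally three times with dichloromethane.
3. Dose each slice's extract separately, about half a teaspoon at a time, until new granules keep their color.
4. Leave the vials in the refrigerator overnight, adding copper if more darkening appears. Keep both the washing and the cooling, since lower surface area may not be the only protection.
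5. Before committing the core, treat standards in triplicate and add internal standard afterward. Recovery is 100 times the treated analyte-to-internal-standard ratio divided by the untreated ratio. If your pesticides come out far below 80%, look at grain size, leftover acid and dose.
6. Carry a treated blank, so that phthalates and adipates from the cleanup are not reported as discoveries.
7. Spike a real extract, subtract its native content and confirm recovery. Check that the sulfur band has gone too.

That last step matters because support for these expectations is narrow, covering isooctane solutions near 1 ng/µL. An occasional compound may still lose half its signal. If you compare cleanups with a broad standard mixture, judge the 10th percentile of recovery alongside the median.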